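Some adherent-invasive E. coli leave dying macrophages alive in THP-1 cultures, even while the bulk metabolic signal matches that of uninfected cells. A day or two into infection, after two hours without antibiotic, the supernatant holds about a tenth of the viable bacteria for at least one isolate, against about a hundredth for some others. The usual assay keeps gentamicin in the medium and plates only the lysate. Escaping bacteria go uncounted, so you risk reading exit as clearance.

Exit into gentamicin likely explains part of the faster fall in a high releaser's lysate counts. How much is unknown, and poorer survival inside macrophages could account for most of it.

By default, measure release before calling an isolate cleared. The first two steps are a workable recipe.

1. Wash the infected wells twice with PBS and add 1 mL of antibiotic-free RPMI for 2 h. Plate the last wash to reveal carryover.
2. Collect and centrifuge the supernatant, and plate the recovered bacteria. Lyse the macrophages in the same well with 1% Triton and plate the lysate. Express release as the supernatant's share of the combined count. This misses earlier release, and the supernatant count includes any detached infected cells.
3. Check each isolate for growth during the window, which is possible but unproven in culture medium. On rich agarose, at least one isolate starts dividing 20–140 min after recovery from lysed macrophages. Optical density misses early divisions of sparse bacteria. Instead, take supernatant from a spare well at 20 min, gently spin out any macrophages, and plate it at once and after 2 h at 37 °C, or watch for divisions by microscopy. If there is no growth, keep the window. If bacteria multiply, shorten it, trying 20 min first and confirming that release is still detectable.

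Exit despite a normal metabolic signal occurs across several phylogroups, including in isolates that survive well, but high release is not universal. Shigella flexneri and at least one uropathogenic E. coli instead kill most of the macrophages within a day, so their low counts do not show clearance either. Whether exit matters for other poor survivors, during the first day or in primary macrophages is unproven, so measure release there too.

Sample while lysate counts are falling fastest. If release is low and similar across isolates and the monolayer is intact, keep your usual survival ranking. If a poor survivor shows high release, report that beside its lysate counts and do not call it cleared.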